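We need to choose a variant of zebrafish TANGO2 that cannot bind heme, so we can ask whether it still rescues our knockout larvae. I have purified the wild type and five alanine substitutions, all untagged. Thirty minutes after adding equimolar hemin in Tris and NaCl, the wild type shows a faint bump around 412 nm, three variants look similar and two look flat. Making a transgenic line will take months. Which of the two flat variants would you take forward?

First follow the wild type and all five variants for six hours in the dark, both with and without 5 mM fresh dithiothreitol (DTT). In this family, ferric hemin may need more than four hours to produce a Soret peak, and DTT can speed and strengthen the response. Your flat variants may just be slow, which would make the rescue uninterpretable.

Use 10 µM each of protein and hemin at 20 °C. Record spectra at the start, at thirty minutes and hourly, subtracting buffer-corrected protein-only and hemin-only controls of the same age and DTT content. Timing is poorly established for animal homologs, so find each protein's plateau at 412 nm. Then titrate 0–30 µM hemin in individual tubes under the better condition, waiting long enough for the slowest binder.

Choose a variant that stays flat where the wild type clearly saturates. Verify that it is folded, and confirm the defect by tryptophan quenching corrected for heme absorbance. Even then, slow binding in a tube will not establish that TANGO2 transports heme in fish.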